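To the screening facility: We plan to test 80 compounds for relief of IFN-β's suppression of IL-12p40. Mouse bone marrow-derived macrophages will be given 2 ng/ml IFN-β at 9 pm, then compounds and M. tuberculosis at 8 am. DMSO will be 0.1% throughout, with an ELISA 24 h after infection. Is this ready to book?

Reply: Your inhibitory signal goes in long before the response it is meant to inhibit. Cells can change during such a wait, so an effect seen with joint addition may not survive it.

With interferon eleven hours ahead of the bacteria, your supposedly suppressed control will probably sit above infection alone. There would be nothing to rescue, and useful compounds could be discarded.

IFN-β lowers IL-12p40 and TNF-α in this system when given around infection, yet raises them when given 8–12 h earlier, even while increasing IL-10. Priming may be responsible. Please move it to 8 am, just after the compounds and with the bacteria. Then run one pilot plate of infected cells with and without IFN-β, and book the screen once you see IL-12p40 fall by something like 70%.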